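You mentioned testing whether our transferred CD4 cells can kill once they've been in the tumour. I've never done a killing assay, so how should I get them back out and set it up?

I would sort them by congenic marker and run an overnight flow-based killing assay, which needs few cells. Digest tumours for 30 minutes at 37°C in 1 mg/ml collagenase IV with DNase I, enrich with CD45 beads, and sort live congenic cells lacking CD8, CD19, NK1.1 and CD11b into complete medium. Do not require CD4, because activated donors can lose it in tumours and those cells may be the better killers. Check whether your model has this subset and, if numbers allow, test CD4-positive and CD4-negative donors separately. Leave out anti-CD3 to avoid triggering them, and expect to pool three to five mice.

Treat your tumour line with 10 to 20 ng/ml IFN-γ for 48 hours beforehand and confirm MHC II expression. If it stays negative, use MHC-matched B cell blasts. Pulse half the targets with 1 to 5 µg/ml peptide for an hour, wash well, and label pulsed and unpulsed cells with different CellTrace intensities. If the tumour expresses the antigen itself, use antigen-negative or MHC II-deficient cells as the reference.

Mix 2,000 of each per round-bottom well and add T cells at 10, 3 and 1 per pulsed target, in duplicate. Include targets alone, MHC II blockade and, ideally, known cytotoxic effectors. After about 18 hours, collect floating and adherent cells and stain for viability. Percent specific killing is 100 × (1 − R/R0), where R is the live pulsed-to-reference ratio and R0 is that ratio without T cells.

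Rehearse with cultured effectors first. Stain a little digest for granzyme B to help interpret a negative result, and for TCRβ to confirm that any CD4-negative donors are T cells.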